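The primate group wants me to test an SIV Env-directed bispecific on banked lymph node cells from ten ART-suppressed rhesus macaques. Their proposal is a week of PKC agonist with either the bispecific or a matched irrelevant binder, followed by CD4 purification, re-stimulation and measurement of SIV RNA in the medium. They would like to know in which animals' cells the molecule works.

Equal RNA in those two arms might mean that the agonist had already blunted the second response, concealing any killing. Evidence for this is sparse and comes from human blood, so I must check each macaque. I will add replicated vehicle and agonist-only pretreatments, re-stimulate both, and divide agonist-only RNA by vehicle RNA. Under a rule set beforehand, a fall beyond replicate scatter marks that animal. All ten stay in my active-versus-control analysis, shown pooled and grouped, but finding no difference in a marked animal leaves its answer open.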